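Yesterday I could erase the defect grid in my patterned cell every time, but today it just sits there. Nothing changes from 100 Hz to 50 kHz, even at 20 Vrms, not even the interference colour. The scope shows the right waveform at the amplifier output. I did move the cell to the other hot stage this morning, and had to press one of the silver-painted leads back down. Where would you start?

Start with the lead you pressed down. An unchanged interference colour at 20 Vrms means the field almost certainly isn't reaching the liquid crystal. Cracked silver paint can look attached while being open circuit, and the amplifier output would still look perfect.

With the drive disconnected, measure from each wire to bare ITO on the same plate. Expect tens to hundreds of ohms, perhaps a few kilohms, and a steady reading when you nudge the wire. Alternatively, apply a few volts at 1 kHz directly to the ITO ledges with spring clips. If the colour shifts, you've located the fault.

To repair it, remove the old paint, clean the ledge with isopropanol, repaint, and let it dry fully. Tape the wires to the stage so the joints carry no strain. Silver epoxy is sturdier if the cell moves often.

If both contacts are good, check the new stage's wiring and look for a crack across the ITO ledge. Measure the voltage at the cell itself, and check that neither paint nor the metal stage shorts the electrodes. A wrong temperature is less likely, but confirm that the material is still nematic.

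Once the colour responds, return to yesterday's voltage and temperature, since the crossover frequency shifts with temperature in a dual-frequency mixture. If the grid then persists or returns at switch-off, sweep slowly down through the crossover at about 8 Vrms, where director fluctuations can break up the lines, and hold below it before switching off. Failing that, heat to isotropic and cool slowly.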